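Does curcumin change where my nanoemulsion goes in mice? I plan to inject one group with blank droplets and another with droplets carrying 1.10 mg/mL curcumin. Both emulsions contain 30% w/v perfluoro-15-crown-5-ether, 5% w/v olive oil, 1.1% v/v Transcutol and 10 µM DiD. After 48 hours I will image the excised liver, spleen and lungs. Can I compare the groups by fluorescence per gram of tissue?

Not yet. In this recipe a DiD emulsion can be dimmer with curcumin, despite their widely separated spectral peaks, so a darker liver needn't hold fewer droplets. DiR stays about as bright as its blank. That contrast has barely been tested, and only outside cells and animals, so check your own material before injecting.

Prepare loaded and blank DiR emulsions on one day from one dye stock, at least two of each, with everything else identical. Store them together and read them in one session, neat and at 1:2, 1:4, 1:8 and 1:16 in water. Loaded signal divided by blank signal should equal 1 within the variation between batches.

Separately, compare aliquots held at 37 °C and 4 °C for your 48 hours, since both dyes fade over three days at body temperature. Replacing olive oil with Miglyol 812 lessens that fading for 25 µM DiR with curcumin, but any recipe change needs a fresh brightness comparison.

Switch to DiR, and inject once the signals match and the label lasts long enough.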